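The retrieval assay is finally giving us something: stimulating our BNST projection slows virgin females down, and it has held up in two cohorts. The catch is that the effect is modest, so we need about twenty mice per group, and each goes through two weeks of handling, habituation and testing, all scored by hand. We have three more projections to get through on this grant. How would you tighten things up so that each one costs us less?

I'd put the most effort into making each mouse her own control, because differences between females are probably a large part of why you need twenty. Check this in your existing data first. If repeat trials correlate at about 0.5, a paired comparison needs roughly a quarter as many animals in total as two independent groups. You still need fluorophore controls, and comparing the light effect between groups gives back some of that saving, so simulate the full design before cutting numbers.

Check whether your two weeks include pups before the first stimulation. In virgins, even one unstimulated encounter may establish retrieval that is harder to suppress, so practice, screening or counterbalancing could shrink your effect. Try keeping females pup-naive, then running one five-minute test a day with light on, off, then on, identically in controls. Test the interaction between group and session, since the deficit may show mainly in the third, as controls keep improving. Compare groups in the off session for carryover too.

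Order may not matter for BNST, so pilot this against an off-first sequence on the established projection. If the effect survives experience, you can give two or three practice sessions, then run four to six short trials a day for two days, with light on and off counterbalanced. Either way, standardise pup age, pup position and nest quality, and analyse log latency, or use a survival model if many trials time out.

Run the three projections in overlapping batches against one concurrent control group, with its implants spread across the targets. Provided light alone does nothing at any site, that takes you from six groups to four. Set a futility rule in advance so that you can drop an unpromising projection halfway through its animals, after completing all their sessions and confirming expression and placement.

For scoring, find the measure that best separated your two existing cohorts and commit to it. If it's time to first pickup or nest arrival, blinded keypresses in BORIS may be all you need. For richer measures, train SLEAP or DeepLabCut on your old videos and validate against the hand scores, expecting trouble with pups hidden in the nest. An LED in the camera's view, hidden from the mouse and masked for scoring, makes synchronisation easy.

Finally, try five days of handling combined with tether habituation, without pups, during the viral expression period, and keep the shorter schedule if control latencies hold steady.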